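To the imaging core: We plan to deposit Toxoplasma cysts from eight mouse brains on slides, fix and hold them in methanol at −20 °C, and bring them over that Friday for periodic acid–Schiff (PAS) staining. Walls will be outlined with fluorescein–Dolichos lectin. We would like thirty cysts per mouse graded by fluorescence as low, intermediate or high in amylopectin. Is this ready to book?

Thanks for the details. Your grades rest on signal strength, and the slides reach the stain by a route normally chosen for a different storage carbohydrate. When a preservation method is carried over like that, its benefit may stay behind while its effects on staining come along. The analysis cannot tell those effects from a change in content.

Alcohol makes sense for glycogen, which can wash out in water. Your granules are water-insoluble, and cysts fixed and stored in cold methanol fluoresce less after PAS than those fixed in paraformaldehyde and kept in buffer. The reason is unknown, and the evidence is qualitative. Relative trends should persist, but fixed cutoffs would push cysts toward the lower grades, and you would underreport their stores.

Please change that step before booking. For a strong signal, fix the deposited cysts for 30 minutes in 4% paraformaldehyde in phosphate-buffered saline (PBS), then leave them in PBS at 4 °C until Friday. Don't move them to methanol afterwards, as that combination is untested. Handle all eight preparations alike, and bring the slides over still in their cold buffer.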